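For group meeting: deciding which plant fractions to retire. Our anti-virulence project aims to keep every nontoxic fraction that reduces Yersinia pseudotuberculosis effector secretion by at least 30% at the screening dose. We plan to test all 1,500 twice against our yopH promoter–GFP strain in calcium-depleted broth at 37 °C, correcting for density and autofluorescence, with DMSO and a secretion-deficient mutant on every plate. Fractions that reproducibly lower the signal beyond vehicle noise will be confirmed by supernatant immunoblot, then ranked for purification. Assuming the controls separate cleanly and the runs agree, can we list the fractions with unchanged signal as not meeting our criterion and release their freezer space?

The criterion concerns secreted protein, while the screen measures transcription, so I need to know how tightly one follows the other. There is a real link in Yersinia: when secretion is shut, negative regulators such as LcrQ stay inside and yop expression falls. That is why a secretion-deficient mutant should look dim. But it demonstrates the response to a complete, permanent block, and this project wants to keep fractions that leave as much as 70% of secretion intact.

Growth effects and plant fluorescence are already corrected for, and the immunoblot will remove false hits. Duplicate runs limit random misses. My concern is a systematic miss, which would repeat perfectly and never reach the blot.

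A partly inhibited apparatus may still export enough LcrQ to keep the promoter fully active. Nothing requires that feedback to be proportional, so a 30% or even larger fall in secretion could leave GFP within vehicle noise. A fraction could also impair effector export, perhaps through chaperone interactions, while sparing regulator export. Accumulated GFP would further blur any inhibition that develops slowly. Clean separation of DMSO from the mutant tests none of these situations.

I therefore expect the reporter to favour strong blockers and transcriptional inhibitors, with a substantial risk of missing qualifying fractions. I cannot estimate how many, but I am confident that unchanged fluorescence does not establish failure at this threshold.

My answer for the meeting is no: list them as reporter-negative and keep them frozen. I would retire a fraction only after measuring secretion directly at the screening dose, using a plate-format supernatant dot blot or ELISA normalized to density. A dilution series of vehicle supernatant should first show that the assay can distinguish 70% from 100%.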